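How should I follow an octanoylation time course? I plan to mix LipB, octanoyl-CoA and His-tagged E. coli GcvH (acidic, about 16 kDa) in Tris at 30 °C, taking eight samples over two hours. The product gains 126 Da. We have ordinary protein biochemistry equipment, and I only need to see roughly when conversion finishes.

Best answer: You are choosing a readout for a very small gain on a small acidic protein. Mass is a poor predictor of how such proteins move in detergent gels, so it is a poor reason to exclude one. Exclude it here and you could spend days developing an assay you don't need.

As it happens, octanoylated GcvH forms its own band below the apo protein on ordinary 12% SDS-PAGE, more distinctly than on a 12% native gel. Nobody has established why. Take most of your samples in the first half hour and the last at two hours, put each straight into SDS loading buffer to 1× final, and store at −20 °C. Tune the load and run length until mixed apo and endpoint samples give two bands. Then run the series with apo and no-enzyme controls, and watch for the lower band, your product, to replace the upper one.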